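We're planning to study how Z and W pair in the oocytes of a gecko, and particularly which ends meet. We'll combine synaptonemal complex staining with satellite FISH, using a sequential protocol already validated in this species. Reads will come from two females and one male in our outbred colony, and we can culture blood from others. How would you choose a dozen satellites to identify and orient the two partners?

The obvious fear is that denaturation will spoil the protein staining, but your validated protocol takes care of that.

The harder problem is that you need to know where things are, and your selection data will say only how much there is in three animals. Quantities summed over many sites can be identical for very different layouts. They also reflect mainly the biggest contributors, which may be neither relevant nor constant between individuals.

Consider a satellite with equal blocks near one end of Z and partway along W. It could orient both partners, yet its female/male ratio would be about 1. So would that of a W-enriched family with plenty of autosomal copies. Conversely, a huge female excess might be an autosomal variant that your male lacks. Selecting on bias alone could leave you able to recognize W but unable to say which end of Z it meets.

I would commit six probes or more without regard to bias. After any known from other geckos' sex chromosomes or associated with ribosomal DNA, take your commonest tandem families and several at around 0.1–0.25% of the genome. Give the balance to families with ratios of at least 2 or under 0.75, beginning with the abundant ones. Keep rare families with strong female bias or no male reads in contention, as they may label W uniquely. Before using any oocytes, map the set on mitotic spreads from several geckos of each sex, and establish arm orientation by two-colour FISH.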